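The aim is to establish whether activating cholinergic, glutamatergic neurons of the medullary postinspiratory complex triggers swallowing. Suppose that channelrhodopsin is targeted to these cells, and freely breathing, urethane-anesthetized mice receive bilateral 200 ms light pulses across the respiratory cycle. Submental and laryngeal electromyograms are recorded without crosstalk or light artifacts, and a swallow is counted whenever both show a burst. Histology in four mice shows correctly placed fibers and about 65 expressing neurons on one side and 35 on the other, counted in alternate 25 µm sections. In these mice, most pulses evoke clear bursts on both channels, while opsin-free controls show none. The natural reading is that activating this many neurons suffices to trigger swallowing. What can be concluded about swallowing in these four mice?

Your controls dispose of several worries. The opsin-free mice argue against heating or light alone, the clean recordings establish that both muscle groups are active, and the fibers are correctly placed. Counting alternate sections means the totals could be roughly 130 and 70 neurons, although expression does not tell you how many fired. Whatever that number, it was enough to drive a motor response.

Whether that response is a swallow depends on your scoring rule. Paired submental and laryngeal bursts are a reasonable marker when water is placed in the mouth, because the stimulus engages the swallowing pattern generator through its normal sensory route. You are instead directly driving a region involved in postinspiration, when the larynx normally narrows to brake airflow. Submental muscles also take part in airway movements, so both channels could burst without any swallow, and your rule would still count one.

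The high response rate cannot settle this, since direct drive to these motor pools could be just as reliable. Nor can the cell counts, since a small, uneven population might recruit the muscles without reaching the threshold for swallowing. What would separate the two is the pattern. A swallow should be brief and stereotyped, typically with submental activity leading laryngeal activity and the diaphragm pausing. Nonswallow activation would more likely be nearly simultaneous, graded or tied to the duration of the light. Comparing your traces with water-evoked swallows under the same anesthesia would test this.

For now, you can conclude that stimulation evokes submental and laryngeal activity in these four mice. You have not shown that this many neurons suffices for swallowing, and the mice may not have swallowed in response to the light at all.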